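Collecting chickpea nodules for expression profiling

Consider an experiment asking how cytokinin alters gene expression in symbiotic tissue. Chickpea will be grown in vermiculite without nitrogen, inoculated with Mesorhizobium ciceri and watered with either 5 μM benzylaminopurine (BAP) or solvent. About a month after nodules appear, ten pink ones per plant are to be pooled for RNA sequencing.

Infection must be verified before anything is pooled. BAP induces pseudonodules on chickpea without rhizobial infection, and with age they acquire pink centres and peripheral vasculature, although both features are known from inspection alone. A pool chosen by colour may therefore contain uninfected organs, and the difference in tissue could be mistaken for gene regulation.

Halve each structure, freeze one half immediately, and embed its numbered partner in 3% agarose. Cut at 100 μm and stain with 0.05% toluidine blue, pH 4.4. Large, dark purple cells indicate infection, whereas smaller cells with unstained contents indicate a pseudonodule. The dye is not specific to rhizobia and could overlook light infection.

For reference, raise uninoculated BAP-treated plants beside inoculated and uninoculated solvent controls. Should the uninoculated material look infected, culture from surface-sterilised structures and apply the isolates to sterile-grown chickpea, using true nodules as a positive control. Nodulation is the evidence required, since pseudonodules also yield bacteria.

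Admit a frozen half to the symbiotic pool only when its partner shows infected cells.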